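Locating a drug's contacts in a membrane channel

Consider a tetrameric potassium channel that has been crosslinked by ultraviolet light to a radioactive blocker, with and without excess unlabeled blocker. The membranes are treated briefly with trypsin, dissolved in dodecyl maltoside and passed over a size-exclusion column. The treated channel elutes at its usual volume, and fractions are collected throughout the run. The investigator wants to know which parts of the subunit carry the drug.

Most people would first analyze the channel peak alone. However, a nicked complex can release a heavily labeled domain in detergent with little change in elution volume. That domain may emerge later, among other labeled proteins, and go uncounted.

Run every fraction on gels, detecting label and protein. Identify each band whose labeling falls with competitor by mass spectrometry, since contaminants can also bind the drug. Sum each channel fragment's competable signal across fractions, correcting for the proportion loaded. Before assigning contacts, check for missing bands against an unfractionated digest of labeled, purified channel.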